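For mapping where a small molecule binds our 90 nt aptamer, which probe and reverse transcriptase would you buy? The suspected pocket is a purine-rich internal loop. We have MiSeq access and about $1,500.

I would buy 2A3 and SuperScript II for SHAPE-MaP. 2A3 reports on all four bases, so you see both the As and Gs in your loop. NAI with TGIRT-III may give weak signal at A, making protection harder to see, so test that pair on known unpaired As before substituting it. Allow roughly $600 for probe and enzyme, $300 for primers and library preparation, and $500 for a MiSeq Nano run, subject to local quotes.

- Add flanking cassettes so primers don't hide the aptamer, and check that it still binds.
- Fold 5 to 10 pmol in HEPES binding buffer and equilibrate with ligand at ten times the Kd or more, in excess over RNA.
- Start with 25 to 50 mM 2A3 for about 10 minutes at 37 °C. Run triplicates with and without ligand, plus unprobed controls for both, with matched DMSO.
- Reverse transcribe for 3 hours at 42 °C with 6 mM MnCl₂ replacing magnesium, and aim for 10,000 reads or more per sample.

Choose 1M7 instead if binding needs room temperature or below, since it still reacts within minutes. DMS is the better choice if the loop is already SHAPE-quiet without ligand, though standard conditions mainly report A and C.

Use spare indexes for a ligand titration and a nonbinding analog. Protection can also reflect folding away from the pocket, so confirm the site with point mutants and a binding assay.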